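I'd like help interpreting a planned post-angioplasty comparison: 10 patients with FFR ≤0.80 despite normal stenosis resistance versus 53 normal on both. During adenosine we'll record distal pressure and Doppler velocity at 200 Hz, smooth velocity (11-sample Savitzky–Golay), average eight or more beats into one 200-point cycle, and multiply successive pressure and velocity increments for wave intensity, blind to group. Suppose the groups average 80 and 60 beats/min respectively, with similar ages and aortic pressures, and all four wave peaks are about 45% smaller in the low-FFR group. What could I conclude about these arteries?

The size of each increment depends on how much time separates successive points. At 60 beats/min, a 200-point cycle spans 1,000 ms, giving 5 ms per step. At 80 beats/min it spans 750 ms, giving 3.75 ms. Although both groups are recorded at 200 Hz, resampling gives them different time steps.

For identical rates of change in pressure and velocity, each increment in the faster group is therefore 0.75 times as large, and their product is 0.75², or about 0.56. That is a 44% reduction in every peak from processing alone, against the supposed 45%. A real physiological difference would have little left to explain, and equal shrinkage of all four waves is just what a scaling error predicts. Blinding cannot prevent it.

Smoothing is a smaller concern. Eleven samples cover about 55 ms, enough to blunt sharp velocity changes, but the window is the same in both groups. It could attenuate briefer waves somewhat more at the higher heart rate, though probably much less than the time-step effect.

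The result would therefore give no evidence of weaker waves or microvascular dysfunction in the low-FFR arteries. Wave intensity should be recalculated as (dP/dt) × (dU/dt) using each patient's true time step, equivalent to dividing the existing values by that step squared. The corrected group ratio should be roughly 0.55/0.56, or 0.98, meaning essentially no difference. Any remaining difference should be assessed with heart rate taken into account, and ten patients cannot establish equivalence. The low FFR despite normal stenosis resistance may reflect high hyperaemic flow, which the recorded velocities and microvascular resistance can test directly.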